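How much of an experiment's result arrives with the supplies? Mice bought to study slow retinal degeneration, caused by the mutation rd6, can also harbour rd10, which ordinary screening overlooks. Offspring with two copies lose retinal cells rapidly, making rd6 seem far harsher than it is. Any established stock can contribute a defect that is then credited to the thing under study.

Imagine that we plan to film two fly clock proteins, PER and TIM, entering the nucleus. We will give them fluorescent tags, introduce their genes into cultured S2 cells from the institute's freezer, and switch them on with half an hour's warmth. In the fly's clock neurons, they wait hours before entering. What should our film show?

We supply the passengers, but the freezer stock supplies the transport. Like the mouse colony, it may have a fault of its own, and a resulting holdup would look persuasively like biological timekeeping.

The answer therefore depends on the cells. Entry requires a carrier, importin α1, that some S2 sublines appear to make too sparingly. These may show entry around four hours, in only half the cells. Yet extra carrier leaves the fly's daily period unchanged. We should film matched cultures given either full-length importin α1 or empty vector, starting immediately after induction. If importin brings entry forward, we should attribute part of the wait to transport capacity, and test any remaining timer in neurons.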